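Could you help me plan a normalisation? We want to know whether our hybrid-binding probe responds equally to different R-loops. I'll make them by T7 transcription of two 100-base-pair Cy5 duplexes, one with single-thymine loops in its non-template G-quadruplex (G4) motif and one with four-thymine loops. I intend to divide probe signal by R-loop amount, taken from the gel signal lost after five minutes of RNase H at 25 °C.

The single-thymine loops are what catch my eye. On short T7 templates, they leave more of the faster R-loop band standing after mild digestion than longer loops do. Your denominator would be too small, making the probe appear to prefer that substrate.

Get the amounts from undigested material instead. Add about 0.08% SDS plus 10 mM EDTA as you prepare to load, and scan with direct Cy5 excitation. Divide the faster and slower bands together by the lane's total, then multiply by the amount of DNA in your probe assay.

Confirm both bands in side reactions containing 4 mM GMP and no GTP. With 1 mM ITP you lose both, and with 1 mM 7-deaza-GTP you lose just the slower. Run untranscribed, G4-folded DNA too, and leave out anything that matches it or persists with ITP.

Not every lab finds the same resistance, so check your enzyme at your planned setting and at 37 °C for 15 to 30 minutes. Complete clearance of both bands would justify subtraction. Short of that, normalise to the undigested amounts.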